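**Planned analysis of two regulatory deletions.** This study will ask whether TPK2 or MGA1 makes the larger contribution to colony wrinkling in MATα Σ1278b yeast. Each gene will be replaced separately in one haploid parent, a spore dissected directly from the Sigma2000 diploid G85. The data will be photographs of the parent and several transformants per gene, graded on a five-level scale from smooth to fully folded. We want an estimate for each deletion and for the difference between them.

**Choice of comparison.** A matched parent can mislead when it carries a second mutation that interacts with the deletion. This happens in the Heitman Σ1278b haploid MLY40α, which has a premature RIM15 stop. In that lineage, RIM15 loss makes the weak or undetectable wrinkling defects of TPK2 and MGA1 deletions more pronounced. Our parent shares MLY40α's mating type, but it comes straight from G85, which lacks the stop. We will therefore use the standard comparison of knockout with parent.

1. **Strains.** We will include every transformant whose replacement is confirmed by PCR, regardless of its appearance. All strains will be MATα haploids, so ploidy and mating type will be constant.

2. **Plating.** Cultures will be adjusted to the same density and spotted on yeast extract and peptone agar with 0.5% glucose. Each plate will hold the parent and one transformant of each deletion in randomized positions. We will repeat the plating from fresh cultures on separate days.

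3. **Grading.** Colonies will be photographed after six days. Two readers will grade the images independently without knowing the genotypes, and we will average their grades.

4. **Effect of each gene.** On each plate, the loss of wrinkling will be the parent's grade minus the knockout's grade. We will average these losses for each transformant and display all transformants individually.

5. **Comparison between genes.** We will subtract the MGA1 loss from the TPK2 loss within plates and summarize across transformant pairs with a confidence interval. If the interval includes zero, we will leave the genes unranked.

6. **Reporting.** A knockout that resembles its parent will be described as having no detectable defect under these conditions. Any reproducible loss will be reported as that deletion's single-gene effect in the G85 background.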